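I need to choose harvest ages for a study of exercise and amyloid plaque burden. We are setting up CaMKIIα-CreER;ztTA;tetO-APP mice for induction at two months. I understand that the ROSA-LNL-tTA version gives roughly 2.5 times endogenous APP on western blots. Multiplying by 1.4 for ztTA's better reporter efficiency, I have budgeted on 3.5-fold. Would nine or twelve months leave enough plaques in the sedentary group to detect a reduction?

Neither age is safe to book, because these mice may make no human APP. With this kind of driver and responder, ztTA can fail completely despite its reporter performance. Multiplying by 1.4 assumes that every step works. Budget on endogenous APP levels until you have measured otherwise.

Start new crosses with ROSA-LNL-tTA, and test any ztTA triples already born, since the evidence against that line is limited and the cause unknown. Use about four mice per group: induced triples, untreated triples, converter plus responder, responder only, and nontransgenic. Induce at eight weeks with a regimen piloted for tolerability, and harvest two weeks later. Look for human APP with 6E10 beside a positive lysate. Then probe with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean ratio. A result of 1 means no added protein.

Even ROSA-LNL-tTA should give only two- to threefold expression, while plaques within a year typically need five- to tenfold, depending on the mutations. If twelve months is your limit, choose a model with established plaque onset before sizing the exercise groups.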